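This guidance is for solvent clearing of immunostained mouse cochleae for light-sheet imaging, especially when samples must wait for the microscope. It is tempting to clear everything by a DISCO protocol and store it in the final solvent, dibenzyl ether (DBE). After more than one to two weeks there, however, almost all cochleae from pigmented mice develop nonspecific fluorescence in the stria vascularis. It appears mainly in the far-red and near-infrared channels (excitation around 630 and 740 nm) and can grow brighter than the specific staining, so an unlabelled stria can look positive.

Prolonged exposure to DBE is the probable cause. Strial pigment can fade over the same period, and the signal may be autofluorescence linked to that change, or it may come from antibody dye collecting in the stria.

If samples must wait, clear them in ethyl cinnamate (ECi) instead. In mouse cochleae, this gives more reliable labelling and better signal-to-background than DISCO, and both signal and background can stay stable for up to several weeks. The tissue is somewhat less transparent, and strial pigment can remain visible.

Working at room temperature, dehydrate decalcified, stained cochleae in 20, 40, 60, 80 and 100% ethanol for one hour each, then in fresh 100% ethanol overnight. Transfer them to ECi for at least one night.

If you use DISCO, image within one week of clearing. One version adds two hours of decolourisation in 25% Quadrol and a detergent pretreatment before staining. It follows the same dehydration with two parts dichloromethane to one part ethanol for three hours, pure dichloromethane twice for 15 minutes, and DBE overnight. To image these samples in ECi, first equilibrate them in it for at least an hour. Book the microscope before you start.

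To check a strial signal, process cochleae without primary antibody on the same schedule, and image them at fixed settings on the first day and again alongside your samples. Strial fluorescence that rises in these controls is nonspecific.

The artefact occurs in pigmented C57BL/6N mice after either methanol or ethanol dehydration. For albino mice, other species or other organs, keep the one-week limit as a cheap precaution, and run the controls before changing an established protocol. Also run them before relying on ECi storage beyond several weeks, or on moving DISCO-cleared samples into ECi for storage, since earlier DISCO steps might prime the change.

DISCO remains a sound choice when you need the greatest transparency and can image within the week. Otherwise, clear in ECi and image within a few weeks.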